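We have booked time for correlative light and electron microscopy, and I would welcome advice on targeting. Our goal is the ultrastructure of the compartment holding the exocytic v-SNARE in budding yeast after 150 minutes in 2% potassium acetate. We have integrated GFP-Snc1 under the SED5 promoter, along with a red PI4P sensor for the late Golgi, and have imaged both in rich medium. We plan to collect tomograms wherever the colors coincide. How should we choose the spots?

Both of your targeting signals are likely to disperse before you freeze the cells. Starvation lowers Golgi PI4P, which releases the sensor, and weakly expressed GFP-Snc1 loses its foci in almost all cells. Any double-positive spots would lead you to rare, unrepresentative structures.

Target the paralog Snc2, which remains bright on enlarged trans-Golgi network compartments.

1. Integrate a single N-terminal GFP at SNC2, driven by the SED5 promoter.
2. Replace the sensor with Drs2 bearing three C-terminal mCherry copies. As an integral protein, it cannot fall off the membrane.
3. Before the booking, image live cells during growth, early in starvation and at 150 minutes. Expect roughly five Drs2 puncta to give way to one to three larger ones.
4. Count cells with foci in each color, then verify coincidence. Each protein is known to overlap with Tlg2, but their direct overlap needs your own check.
5. Collect tomograms at large double-positive foci.

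The evidence covers one genetic background, so include your Snc1 strain in the live pilot. Remember also that this selection omits the smaller Snc2 structures.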